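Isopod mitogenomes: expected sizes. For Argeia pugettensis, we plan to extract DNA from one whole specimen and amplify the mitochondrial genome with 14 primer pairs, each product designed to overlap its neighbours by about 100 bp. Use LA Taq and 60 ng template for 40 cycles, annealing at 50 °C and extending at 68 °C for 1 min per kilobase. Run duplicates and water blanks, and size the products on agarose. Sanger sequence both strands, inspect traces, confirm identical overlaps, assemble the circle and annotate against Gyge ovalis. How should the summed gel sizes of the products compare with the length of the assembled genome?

I start with what tiled PCR assumes. It was developed on ordinary animal mitochondrial DNA, a single circle that polymerase can cross everywhere. On such a template, 14 products make 14 overlaps, each counted twice on the gel but once in the assembly.

Does this isopod qualify? Some isopods, especially terrestrial ones, carry linear monomers and head-to-head circular dimers, whose palindromic junctions resist PCR. I can't exclude that here, but I can't assume it for a bopyrid either. It would most likely show up as a closing product that fails or won't read through, so I would only call a circle once that join has clean sequence. It would not quietly change the arithmetic of 14 verified overlaps.

Could I skip a segment and get a falsely short circle? Mispriming would generally break the matching overlaps. A deletion within a product, across a hairpin or repeat, could escape that check, but losing a protein gene reproducibly from roughly 1 kb products, with clean traces on both strands, is unlikely. It would also shorten the band and the sequence equally, so the size comparison alone cannot prove completeness. If a few tRNAs seemed absent against Gyge ovalis, I would first suspect their truncated structures were escaping annotation.

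I therefore expect the summed gel sizes to exceed the assembled length by about 1.4 kb, or 14 × 100 bp. For a genome of roughly 14 to 15 kb, the bands should total roughly 15.4 to 16.4 kb, give or take several hundred bases of gel sizing error.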